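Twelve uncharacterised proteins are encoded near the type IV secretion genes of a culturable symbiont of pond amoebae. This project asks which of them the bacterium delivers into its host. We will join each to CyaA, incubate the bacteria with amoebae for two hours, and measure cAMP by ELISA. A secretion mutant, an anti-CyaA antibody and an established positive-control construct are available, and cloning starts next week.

We will test twenty-four fusions, placing CyaA before and after every candidate in one backbone. Leaving the typically C-terminal signal free is insufficient, because some substrates are efficiently transferred only with the reporter on that end.

Each fusion will receive its own verdict against uninfected and reporter-only backgrounds. Reproducible elevation from either orientation, clearly reduced in the mutant, will support delivery. If only one orientation can be tested, a negative will be inconclusive however strong its blot. "Translocation not detected at two hours" will require both fusions to be expressed and negative, with working controls.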